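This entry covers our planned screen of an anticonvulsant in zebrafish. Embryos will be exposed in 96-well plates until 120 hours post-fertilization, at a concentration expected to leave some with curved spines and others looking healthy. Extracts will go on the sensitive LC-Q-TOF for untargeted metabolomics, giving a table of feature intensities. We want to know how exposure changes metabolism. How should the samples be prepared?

Most people would put ten larvae in each tube to get more signal. Yet one larva of this age can give about as many quality-filtered features as ten. Severely malformed larvae also differ metabolically from their exposed siblings, and a shared tube averages that difference away.

1. Run about five singles and five pools of ten from one clutch, with blanks, repeat injections and dilutions of both, because labs differ on whether coverage matches.
2. Compare passing features, precision and the metabolites you need, since equal totals can conceal different contents.
3. Expose one embryo per well alongside same-clutch controls. Record spine shape, other defects and hatching, because survival alone misses much of the harm.
4. Freeze 8–12 survivors per condition separately, both curved and straight, so that each profile will have its own score. Collect extra if singles failed step 2.
5. If singles lost needed metabolites or were too noisy, combine the fewest larvae that suffice, within a phenotype. Otherwise, extract one scored larva per replicate.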